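## Congo red can inhibit the mutant you are staining

In *Myxococcus xanthus*, Congo red agar at 20–30 µg/mL inhibits the protein-sorting mutant ΔmrtX more than its parent, although calcofluor white and trypan blue show no exopolysaccharide (EPS) defect. Judging such a mutant by Congo red spots alone could therefore lead you to mistake poor growth for reduced EPS. Complementation does not rule out this mistake, because it also restores dye resistance.

The likely explanation is a leaky outer membrane, since the mutant is also hypersensitive to vancomycin, rifampin and EDTA, though not to SDS. Increased dye entry isn't established, and unprocessed surface proteins could instead stress the envelope and lower dye tolerance. The advice below holds either way.

## Assess EPS without Congo red

Calcofluor white and trypan blue are workable alternatives, though it isn't established that they are less inhibitory or more accurate.

1. Prepare 0.5% agar plates with 0.5% CTT medium, containing either 50 µg/mL calcofluor white, 20 µg/mL trypan blue or no dye.
2. Spot 20 µL each of the parent, the mutant and an EPS-negative control, such as ΔpilA, at 3 × 10^8 cells/mL. Incubate for five days at 33°C.
3. Confirm that each strain grows comparably with and without dye. If a dye inhibits growth, try lowering its concentration first, although this may reduce contrast.
4. Compare the mutant with both controls, reading trypan blue by color and calcofluor white by fluorescence under ultraviolet light. These stains are qualitative, so report normal staining as no detectable EPS defect.

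## Check survival before relying on Congo red

Spot 10 µL of tenfold dilutions from replicate parent and mutant cultures on CTT containing 1.5% agar, with and without Congo red at your staining concentration. After five days at 33°C, divide each strain's colony count on dye by its dye-free count, and compare colony sizes.

If the dye inhibits either strain beyond replicate scatter, use the other stains. If both strains are unaffected and also grow normally on your staining plates, read the staining. This check detects sensitivity but neither explains it nor measures EPS.

## When to trust weak staining

This sensitivity is shown for one *M. xanthus* mutant, and its reach across other mutants, species and lower doses isn't established.

Congo red remains reasonable evidence of reduced EPS when a mutant grows and plates normally on it but stains like the negative control.

If your only evidence is a poorly growing spot on Congo red, leave the EPS question open. If growth is comparable, staining is weak and complementation restores it, report reduced EPS.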